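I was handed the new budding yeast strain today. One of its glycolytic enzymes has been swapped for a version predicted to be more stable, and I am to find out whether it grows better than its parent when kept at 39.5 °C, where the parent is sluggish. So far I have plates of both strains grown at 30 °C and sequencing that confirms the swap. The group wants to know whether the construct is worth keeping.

Most people would warm up some overnight cultures and compare one growth curve, and that was my first thought too. But what would a tie mean? Both strains would start with enzymes and membranes built at 30 °C, which might hide a real benefit for a day or two. That explanation is untested, but I could still end up discarding a good construct. Leaving the flasks longer won't help, because saturated cells hardly divide.

So I need repeated regrowth in the heat. I'll preculture five colonies per strain and run each as its own lineage in 20 mL of YPD at 39.5 °C, starting at OD600 0.1. Every 24 hours I'll take a reading and reset to 0.1 in fresh medium. A reading of 2.0 would mean carrying 1 mL into 19 mL.

I'll commit to seven passages, however dull the first two look. I can't assume how long the delay lasts, so I'll plot them all and extend the run if either strain is drifting. I'm fixing the analysis now: I'll average each lineage's final three 24-hour densities and compare strains with a two-sided Welch's t-test.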